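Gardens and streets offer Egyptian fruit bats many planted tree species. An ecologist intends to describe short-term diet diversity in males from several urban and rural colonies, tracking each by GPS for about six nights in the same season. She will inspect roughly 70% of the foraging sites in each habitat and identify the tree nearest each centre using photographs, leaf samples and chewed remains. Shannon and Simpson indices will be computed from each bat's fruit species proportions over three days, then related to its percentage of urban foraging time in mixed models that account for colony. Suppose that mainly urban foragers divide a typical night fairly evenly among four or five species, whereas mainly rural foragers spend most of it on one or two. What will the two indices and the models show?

The size of the expected contrast follows from the proportions. Even use of four or five species gives a Shannon index of about 1.4–1.6 and a Simpson diversity (one minus the sum of squared proportions) of 0.75–0.80. One or two species give 0–0.7 and 0–0.5, or slightly more with minor foods.

Three days could miss occasional fruits, but both indices weight these lightly. Adding a species at 5% to an even two-species diet raises Shannon only from 0.69 to about 0.86, and Simpson from 0.50 to about 0.55. To close the gap, rural bats would need to switch to different main species almost nightly while urban bats repeated theirs. That is unlikely, since trees generally fruit for a week or more and bats return to productive ones. The fixed window also matches the stated aim of describing short-term diet.

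Inspecting 70% of sites, with occasional misidentification of the feeding tree, could also distort proportions. Yet an urban bat reduced to three evenly used species would still score about 1.1 and 0.67. Coverage is similar between habitats, and chewed remains help confirm feeding, so this should mostly add scatter.

Both indices should therefore be higher in mainly urban foragers, and the models should show positive slopes with urban foraging percentage after accounting for colony. Across the full range, the rise should be roughly one Shannon unit and 0.3–0.6 in Simpson diversity, with Simpson flattening sooner. If Simpson is reported as dominance, its slope will be negative, with the same meaning.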